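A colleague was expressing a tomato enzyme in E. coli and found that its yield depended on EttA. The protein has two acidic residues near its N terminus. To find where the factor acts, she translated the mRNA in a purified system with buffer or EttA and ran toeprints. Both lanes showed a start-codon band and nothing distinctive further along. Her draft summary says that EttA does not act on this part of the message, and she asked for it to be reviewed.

These lanes cannot exclude a site of action. A toeprint requires a ribosome that stays on the mRNA, and acidic nascent peptides probably make some ribosomes fall off, leaving no band for EttA to clear.

She should add EttA-EQ2, in which both catalytic Walker B glutamates become glutamines. It binds ribosomes with an empty E site and cannot hydrolyse ATP to leave. It traps some at initiation, but enough can elongate to be caught at the motif.

The repeat needs six reactions: buffer, 5 µM EttA and 5 µM EttA-EQ2, each on the native template and one with the acidic residues changed to asparagine or glutamine. She should include retapamulin initiation markers, ribosome-free controls and sequencing ladders, and lower the mutant concentration if only initiation shows.

An internal band that appears with the mutant and vanishes on the neutralised template under the same treatment suggests a captured unstable complex. Its P site lies about 15–16 nucleotides upstream. The supporting evidence is limited and qualitative, so she should check the site with reporter point mutations.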